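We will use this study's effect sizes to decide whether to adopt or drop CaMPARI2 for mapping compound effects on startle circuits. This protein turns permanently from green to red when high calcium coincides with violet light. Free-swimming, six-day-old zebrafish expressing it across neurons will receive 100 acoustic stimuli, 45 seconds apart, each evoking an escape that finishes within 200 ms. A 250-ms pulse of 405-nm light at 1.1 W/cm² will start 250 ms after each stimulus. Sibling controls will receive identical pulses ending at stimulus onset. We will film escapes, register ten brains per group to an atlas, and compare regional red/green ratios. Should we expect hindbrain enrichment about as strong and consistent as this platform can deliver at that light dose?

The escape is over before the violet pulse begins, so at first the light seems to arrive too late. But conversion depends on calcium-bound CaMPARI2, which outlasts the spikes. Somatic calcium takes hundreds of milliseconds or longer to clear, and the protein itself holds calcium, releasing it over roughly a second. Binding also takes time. We therefore have a rise and a fall, with no firm position for the peak between them. Could our window close before it arrives? That matters because we may drop the platform on these effect sizes, and summing a hundred trials would simply repeat any timing error a hundred times.

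Reasoning from the escape's duration takes us no further. What has been found experimentally is that the best moment comes surprisingly late. Pulses beginning around 500 to 750 ms after the stimulus generally label more strongly and consistently than those beginning at 250 ms, and hindbrain enrichment can be up to about twice as large. Laboratories only partly agree on this, so we should verify it on our rig.

We should not assume that the planned timing delivers the best this dose can offer. Keeping the light and controls unchanged, we should compare starts at 250, 500, 750 and 1,000 ms in roughly ten larvae apiece, scoring preselected regions. A later start will probably win, and the adoption decision should rest on whichever does.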